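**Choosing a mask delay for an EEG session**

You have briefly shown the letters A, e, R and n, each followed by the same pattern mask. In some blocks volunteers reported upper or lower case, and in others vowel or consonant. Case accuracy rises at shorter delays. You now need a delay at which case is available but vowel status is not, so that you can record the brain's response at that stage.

First check that the mask hides all four letters equally. If it hides lowercase letters better, volunteers can answer "lowercase" whenever they see nothing. That boosts case accuracy but not vowel accuracy, so your chosen stage might not exist.

Run present/absent trials, half blank, across delays. For each volunteer, letter and delay, calculate d′ = z(hit rate) − z(false-alarm rate). Adjust each letter's contrast until detection is similar at intermediate delays, and retest. Then remeasure both judgements with those contrasts, and choose an EEG delay only if the gap survives.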